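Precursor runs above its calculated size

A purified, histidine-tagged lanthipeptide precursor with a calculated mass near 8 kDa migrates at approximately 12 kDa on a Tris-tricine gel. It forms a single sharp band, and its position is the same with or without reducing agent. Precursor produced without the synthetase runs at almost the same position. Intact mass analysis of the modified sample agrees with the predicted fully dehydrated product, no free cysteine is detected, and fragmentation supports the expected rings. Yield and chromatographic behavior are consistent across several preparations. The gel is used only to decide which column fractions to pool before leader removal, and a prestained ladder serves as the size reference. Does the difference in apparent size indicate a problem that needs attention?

No, this needs no attention. Small peptides often migrate anomalously because their charge and composition affect how much SDS they bind, and both acidic leaders and histidine tags can contribute. Prestained ladders are also only approximate in this range, so an 8 kDa precursor appearing near 12 kDa is unremarkable.

The unmodified precursor runs in almost the same place, which shows that the offset belongs to the peptide itself rather than its modification. The single band, unchanged by reduction, argues against a disulfide-linked dimer. More decisively, the intact mass, absence of free cysteine and fragmentation already establish the product far better than a gel can.

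Continue pooling fractions by the 12 kDa band and proceed to leader removal. Record the apparent size in the protocol, and keep an aliquot of a mass-verified batch to run beside future fractions, since it is a better reference than the ladder. Keep using mass spectrometry to check each batch for modification, because the gel barely distinguishes the two forms.

After cleavage, follow the reaction by HPLC or mass spectrometry. The released core may stain poorly or wash out of the gel, and the free leader may also run above its calculated size, so neither a missing nor a misplaced band would by itself mean that cleavage had failed.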